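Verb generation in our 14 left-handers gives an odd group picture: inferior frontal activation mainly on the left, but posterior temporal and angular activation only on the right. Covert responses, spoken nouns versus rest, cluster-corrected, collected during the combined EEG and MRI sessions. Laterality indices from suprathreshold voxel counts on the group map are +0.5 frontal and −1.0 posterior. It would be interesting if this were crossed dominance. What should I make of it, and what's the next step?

I wouldn't call it crossed dominance yet. First check that left posterior cortex was analysed. EEG equipment, probably the cables, can darken cortex below SPM's masking threshold, and a voxel lost in one person is lost for everyone. How often this happens is unclear, so overlay the group and individual masks on the anatomy and inspect the mean EPIs for dark patches.

If excluded cortex retains signal, refit with a lower masking threshold and an explicit brain mask. Alternatively, multiply each person's normalised, smoothed volumes by G / M and refit, where M is their mean image and G the group average, avoiding near-zero M. That won't fix a drop everyone shares. Neither improves temporal signal-to-noise ratio, so compare that between hemispheres, confirm coverage and check whether effects track the darkening. Without usable signal, report the region as not assessable.

If coverage is intact, I'd consider these, in order:

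- The posterior response may be bilateral, with the left just below threshold. An index of −1.0 only means that no left-sided voxels survived, and cluster correction can keep one of two nearly identical clusters. Look at the unthresholded map and test left against right directly, using mean contrast values from mirrored ROIs with matched coverage.
- Different people may drive the two regions. Most left-handers are left dominant, but roughly a quarter are bilateral or right dominant, and a few can sway a group of 14. Plot individual values and repeat the analysis leaving each person out.
- The contrast may be misleading. Spoken nouns versus rest includes hearing a voice, which engages both temporal lobes, while semantic processing during rest can cancel left angular activation. Examine auditory, posterior temporal and angular ROIs separately, keeping the sign of the effects.

Crossed dominance is a property of individuals, so next calculate frontal and posterior indices for each person, using the bootstrap method in SPM's LI toolbox with symmetric anatomical masks that exclude primary auditory cortex. Plot one against the other. Real candidates will have opposite signs, each beyond about 0.2 in magnitude, and will hold that pattern across runs or split halves. If nobody does, report the individual indices and drop the crossed interpretation.

If some do, bring them back without the cap for a second task, such as sentence comprehension against reversed speech, and repeat verb generation with a matched auditory control. Include an overt check of performance, since covert responses leave you unsure who was doing the task. A dissociation that replicates within a person would be worth pursuing.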